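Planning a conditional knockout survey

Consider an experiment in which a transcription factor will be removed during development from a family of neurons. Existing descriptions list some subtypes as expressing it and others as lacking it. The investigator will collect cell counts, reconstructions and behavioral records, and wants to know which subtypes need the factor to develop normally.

Such lists come from threshold tests, such as visible staining or survival of genetic ablation. A subtype scored negative can still change. In mice, developmental Brn3b deletion from melanopsin ganglion cells shrinks even the "negative" M1 cells and weakens entrainment in males without abolishing it. Elsewhere the outcome has to be measured. Compare per-cell mRNA in controls and verified knockouts processed together, and grade how well the relevant behavior is performed. Above all, treat every negative subtype as an experimental group, counting its cells and comparing their morphology between genotypes at matched positions.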